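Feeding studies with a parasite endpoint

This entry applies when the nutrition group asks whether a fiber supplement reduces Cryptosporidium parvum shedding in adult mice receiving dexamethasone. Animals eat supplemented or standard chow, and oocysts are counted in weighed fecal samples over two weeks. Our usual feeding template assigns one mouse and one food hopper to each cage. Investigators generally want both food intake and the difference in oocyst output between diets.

A quick run on the usual template could wrongly dismiss the supplement because the controls barely shed. Kept alone, roughly four in ten such mice may stay negative, and output can drop manyfold.

1. House all animals in fours and measure intake per cage. Nearly all grouped controls should shed, giving the diet something to reduce.

2. Randomize diets by cage, blocking by delivery, since gut flora vary between deliveries.

3. Pilot the control chow under this housing. Evidence for the housing effect is narrow and may not carry over to every diet.

4. Inflate the independent sample size by 1 + 3ρ over a range of within-cage correlations ρ, because cagemates provide overlapping information.

5. Collect pellets directly from each marked mouse on every sampling day, as one cagemate cannot represent the rest.

6. Compare cage averages of each mouse's log(mean count + 1), keeping negatives to avoid bias.

7. Before concluding, confirm that controls shed as expected and cross-check some counts, including zeros, by quantitative PCR. Document group sizes and any changes.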